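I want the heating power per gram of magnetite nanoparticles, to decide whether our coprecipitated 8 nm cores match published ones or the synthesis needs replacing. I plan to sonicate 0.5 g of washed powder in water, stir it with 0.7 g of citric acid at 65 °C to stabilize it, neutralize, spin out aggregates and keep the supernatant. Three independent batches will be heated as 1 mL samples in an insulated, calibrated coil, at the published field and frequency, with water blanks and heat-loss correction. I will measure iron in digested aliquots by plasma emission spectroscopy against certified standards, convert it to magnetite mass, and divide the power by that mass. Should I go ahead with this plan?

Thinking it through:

Your comparison depends on the iron you measure belonging to particles, as the published value per gram of magnetite assumes. Plasma emission counts all the iron in a digest, whatever its original form, so it matters what else ends up in your supernatant.

Your 0.5 g of magnetite contains about 6.5 mmol of iron, and 0.7 g of citric acid is about 3.6 mmol. Cores of 8 nm offer roughly 145 square meters per gram, so at around two molecules per square nanometer, coating them takes only about 0.25 mmol. The large remainder makes a warm, acidic, chelating bath, which dissolves iron oxide. At one iron per citrate, it could hold about half your iron, although the actual loss depends on time and may be much smaller.

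Neutralizing will not reliably reverse this, because citrate keeps iron soluble. Spinning then removes aggregates while leaving all the dissolved iron in the fraction you keep. That iron produces essentially no heat but gets counted as magnetite. If it made up a quarter of the total, good cores would read 25 percent low, and all three batches could agree closely on that wrong value.

The other differences look minor. Your samples contain salts that the water blanks lack, but eddy current heating in 1 mL is negligible at ordinary hyperthermia frequencies. Matching the field and frequency in a calibrated coil, with heat-loss correction, deals with the main instrumental differences from the published measurement.

I would go ahead only with one added step. After neutralizing and spinning, wash the particles by ultrafiltration until the filtrate contains negligible iron, then use that same washed suspension for both heating and iron analysis. I am confident that some iron will dissolve, though unsure how much, and leaving it in risks making you replace a synthesis that works.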